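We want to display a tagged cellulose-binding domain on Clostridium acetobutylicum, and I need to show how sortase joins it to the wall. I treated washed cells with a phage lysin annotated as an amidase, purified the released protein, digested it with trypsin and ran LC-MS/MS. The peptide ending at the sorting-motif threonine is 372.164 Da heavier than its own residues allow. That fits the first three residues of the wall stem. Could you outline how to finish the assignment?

Your mass fits two stems with identical formulas. One is the tripeptide starting at L-Ala. The other is a tetrapeptide that has lost L-Ala, so it starts at D-Glu and ends in D-Ala. The annotation cannot decide between them, because it may rest on homology alone and whole cells bring their own hydrolases.

1. Search with and without L-Ala, adding 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly. Include dimers with either or both stems trimmed.
2. Give the fragments the most weight. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da.
3. Require several agreeing ions that your protein's residues cannot explain.
4. Confirm attachment through threonine-containing y ions carrying only mDAP (+172.085 Da).
5. Look for an alanine-free stem at +301.127 Da, which would corroborate trimming.

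Such trimming occurs in CD27L digests of intact C. difficile, but your organism and lysin may leave L-Ala in place.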